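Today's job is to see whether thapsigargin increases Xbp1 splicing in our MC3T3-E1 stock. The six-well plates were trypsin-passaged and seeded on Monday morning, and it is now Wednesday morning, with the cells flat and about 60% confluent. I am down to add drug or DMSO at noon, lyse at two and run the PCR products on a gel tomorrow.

The obvious move is to dose today and compare with DMSO, and here that is right. I would hesitate with freshly plated cells, because attachment and spreading alone trigger splicing in this line, peaking near six hours and subsiding by 24. These plates have had two days and are still subconfluent, so that response is over. I will treat at noon, harvest both groups together and divide each spliced band's intensity by the sum of the spliced and unspliced bands. The DMSO wells will serve as my resting baseline.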